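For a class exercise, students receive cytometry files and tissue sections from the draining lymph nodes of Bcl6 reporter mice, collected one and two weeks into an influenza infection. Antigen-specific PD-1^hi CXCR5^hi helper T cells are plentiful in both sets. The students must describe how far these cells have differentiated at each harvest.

**How should their Bcl6 compare?**

At one week, before germinal centers form, it should resemble that of intermediate PD-1+ CXCR5+ cells. At two weeks it should be far higher.

**What justifies calling them germinal center Tfh cells?**

Their Bcl6 mean fluorescence must clearly exceed the intermediate population's, and germinal center B cells and GL7+ IgD-negative areas must be present. Surface phenotype and Bcl6 positivity would pass both harvests.

**Is this pattern guaranteed?**

No, evidence across laboratories is mixed. Check intensities and sections at both harvests, keeping the gates identical.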